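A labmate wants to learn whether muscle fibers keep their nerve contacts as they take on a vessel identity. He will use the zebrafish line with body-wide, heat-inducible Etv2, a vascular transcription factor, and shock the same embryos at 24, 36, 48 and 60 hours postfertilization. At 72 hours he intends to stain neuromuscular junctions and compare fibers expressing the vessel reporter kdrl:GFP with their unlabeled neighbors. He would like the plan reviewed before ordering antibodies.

The junction comparison needs reporter-positive fibers, and this schedule removes them. In this line, one shock leaves such fibers at 72 hours, whereas four at 12-hour spacing leave none. The repeated inductions also weaken the reporter in native vessels and cause swelling around the heart. He would be staining sick fish with nothing to compare.

He should heat the embryos only at 24 hours, for 30 minutes at 38.5°C, and then raise them at 28.5°C. That timing matters, since muscle stops responding after about 30 hours. Signaling by the growth factor VEGF must stay intact so that converting cells survive. Only some fibers will respond, which conveniently leaves unlabeled neighbors in the same trunk.

"So with one shock, am I certain to get what I need?" he might ask.

One shock does produce positive fibers in these fish, though it promises no particular number per embryo. It also damages native vessel sprouts, which is good reason to keep his comparison within each animal. He should order the antibodies, raise spare embryos and cancel the last three shocks.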